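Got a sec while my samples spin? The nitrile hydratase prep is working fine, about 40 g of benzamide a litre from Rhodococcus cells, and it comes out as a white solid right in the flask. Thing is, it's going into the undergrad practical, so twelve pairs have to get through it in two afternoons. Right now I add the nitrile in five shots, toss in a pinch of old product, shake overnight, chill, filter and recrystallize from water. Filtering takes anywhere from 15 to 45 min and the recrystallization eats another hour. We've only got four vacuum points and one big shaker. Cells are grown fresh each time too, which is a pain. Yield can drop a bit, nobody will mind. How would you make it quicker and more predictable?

I'd use frozen cells, shrink the prep, and replace the recrystallization with a decant and cold wash. Your variable filtration is most likely cells and fine crystals blocking the paper, so removing those first should fix both delays.

Grow one large batch, wash it and freeze single-use portions at −80 °C. Rhodococcus nitrile hydratase generally survives freezing well. Assay a thawed portion and use the smallest dose that reliably finishes overnight. Give each pair 25 mL in a 100 mL flask, which makes about a gram and should let all twelve share the shaker.

On the first afternoon, try three nitrile additions, 30 to 45 minutes apart, returning to five if conversion suffers. Seed with a weighed 10 to 20 mg once the liquid is just saturated, at roughly 13 g/L at room temperature, or about a third of the way through conversion. Earlier seed dissolves, while later seed misses the chance to prevent a shower of fines. Shake overnight at a fixed temperature, just fast enough to keep things suspended.

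On the second afternoon, chill for 15 minutes, swirl, let the crystals settle briefly and pour off the cloudy liquid. Repeat with 10 mL of ice-cold benzamide-saturated water, which removes cells without dissolving product. Collect on fast paper and rinse with a little iced water. At five to ten minutes per pair, four vacuum points will clear the class in half an hour.

Rehearse with three flasks and the frozen cells, timing the filtration and checking that the dried solid melts at around 127 to 130 °C. Seed doesn't always improve filtration, so add a fourth flask without it and drop the step if that one does as well. If the solid won't settle or stays dirty, heat the finished mixture to about 80 °C in a hood, filter by gravity through a hot funnel with a little Celite, and let it cool. That combines cell removal and recrystallization and needs vacuum only for the final collection. Keep a spare finished flask for the pair whose reaction fails.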